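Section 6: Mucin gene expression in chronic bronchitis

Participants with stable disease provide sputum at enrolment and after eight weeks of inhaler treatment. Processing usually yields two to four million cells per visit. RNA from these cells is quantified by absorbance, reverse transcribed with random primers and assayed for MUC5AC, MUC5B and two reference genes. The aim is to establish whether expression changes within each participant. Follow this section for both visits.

Homogenising the human cells alone is insufficient. Bacteria in sputum probably stay intact in lysis buffer, so their DNA escapes removal. It inflates absorbance readings and may compete for reagents during reverse transcription. Step 3 is what prevents this.

1. Prepare aliquots of about one million cells. Larger loads need their own validation.
2. Add 350–600 µL of Buffer RLT Plus from the RNeasy Plus Mini kit. Choose a volume that allows for liquid trapped among the beads.
3. **Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.** This releases bacterial DNA while it can still be removed. Shredder columns are not designed to break bacterial walls, and 3 mm glass beads leave some DNA behind.
4. Centrifuge at 12,000 × g for 1 minute to keep beads and debris off the column.
5. Load the supernatant onto the gDNA eliminator and keep the flow-through. The beads need this column, so do not switch to TRIzol, Direct-zol or NucleoSpin TriPep, which still require repeated digestion.
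6. Purify the RNA without DNase, since the several rounds needed for clearance damage RNA and raise Ct values. For degraded material, consider the total RNA variant, which retains fragments under 200 nucleotides.
7. Verify the procedure on samples split with and without beads, because it rests on limited evidence and needs validation for heavily infected sputum. First test the polymerase without template, as some contain bacterial DNA. Then run universal bacterial PCR on RNA that has not been reverse transcribed, looking for no band with beads. Human-gene controls cannot answer this question.
8. Assess quality by amplifying about 75 and 400 bp of one human housekeeping transcript, because remaining bacterial RNA confounds integrity numbers. Calculate ΔCt = Ct(long) − Ct(short). With comparable efficiencies, a larger value indicates more degradation.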